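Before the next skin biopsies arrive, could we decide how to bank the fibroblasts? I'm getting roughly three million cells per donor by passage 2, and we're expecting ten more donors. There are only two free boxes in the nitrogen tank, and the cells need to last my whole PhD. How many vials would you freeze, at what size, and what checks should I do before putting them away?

I'd freeze six vials of about 500,000 cells per donor at passage 2. Ten donors will take 60 of your 162 to 200 slots, depending on the boxes, leaving room for existing lines and working stocks. Each vial should recover well in a T75.

Treat those six as masters. When you need a donor, thaw one, expand it for two passages and freeze six to eight working vials. Start each block of experiments from a working vial, and compare donors at similar passages, ideally below 8. Even with two masters held in reserve, that gives you roughly 24 to 32 thaws per donor, which should cover a PhD. Making working stocks only as needed keeps you within two boxes.

Harvest at 70 to 80% confluence and freeze in 1 mL of 90% FBS with 10% DMSO. Cool overnight in a controlled-rate container at minus 80°C, then transfer to nitrogen within a day or two.

These are the checks I'd do:

- Test every donor for mycoplasma by PCR, using medium that has been on the cells for two or three days, ideally without antibiotics.
- Count with trypan blue, aiming for over 90% viability.
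- Look for cobblestone islands of keratinocytes. If you see any, a brief trypsinization lifts the fibroblasts and leaves most keratinocytes behind.
- Save a small pellet or biopsy scrap for STR profiling, so you can resolve any later mix-up.
- Thaw one vial after a week or two to check attachment and growth. Use it to make your first working stock so it isn't wasted.

Keep feeding the original explants, if that's how you derive them, until the test thaw passes, as they often give another outgrowth. If a donor yields poorly, freeze 250,000 per vial and recover into T25s. Finally, split each donor between both boxes, and ask another lab to hold one vial of each so a tank failure can't end your project.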